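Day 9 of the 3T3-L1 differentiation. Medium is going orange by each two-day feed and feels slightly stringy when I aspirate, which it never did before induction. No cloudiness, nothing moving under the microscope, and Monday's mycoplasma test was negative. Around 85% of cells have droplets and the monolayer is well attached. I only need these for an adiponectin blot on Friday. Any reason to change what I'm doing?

No, this sounds like a good differentiation. Mature 3T3-L1 adipocytes produce plenty of lactate, which turns the medium orange, and they secrete hyaluronan and other matrix material that makes it slightly stringy. With clear medium and a healthy monolayer, I'd keep the same schedule and only add volume or feed a day early if it turns properly yellow.

A few things will help on Friday:

- Aspirate slowly and add liquid down the wall, because fatty monolayers peel easily and viscous medium can tug on them.
- For lysate, rinse well with PBS, lyse on ice and spin at about 12,000 g for 10 to 15 minutes at 4°C. Take the liquid beneath the fat cake, and spin again if lipid carries over.
- For secreted adiponectin, wash on Thursday and collect overnight in serum-free medium, since serum contains bovine adiponectin and its albumin distorts the lanes.
- For total adiponectin, reduce and heat the samples and look for a band near 30 kDa. To see the multimers, leave out both the reducing agent and the heating, and use a gradient gel.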